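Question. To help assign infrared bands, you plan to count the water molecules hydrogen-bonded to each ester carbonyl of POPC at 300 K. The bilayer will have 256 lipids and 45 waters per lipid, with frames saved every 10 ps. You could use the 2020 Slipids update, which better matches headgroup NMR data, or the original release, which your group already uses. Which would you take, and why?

Model answer. Too little water is a common concern, but 45 molecules per lipid fully hydrates this bilayer.

More important, the evidence for the newer model concerns one region, while the measurement concerns the region next door. Because the two are bonded, a better fit in the first can be paid for with worse geometry in the second.

Here that second region holds the carbonyls. Water density falls steeply across it, so placing them at equal depth could understate their difference in hydration and mislead the band assignment.

In POPC the update does make the ester depths coincide, probably as a side effect of the backbone refit. It also raises the sn-1 order error about fourfold and introduces splitting at C2 and C3. Area per lipid cannot distinguish the versions.

I would take the original, and confirm the choice by running both with identical settings and 1.4 nm cutoffs. The chosen model should match NMR order in the upper sn-1 chain, without spurious differences above 0.02 between hydrogens on one carbon. Its sn-1 ester should lie deeper than sn-2 beyond block-averaged uncertainty. As that expectation comes from structural reasoning, I would also report how much the water counts depend on the version.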